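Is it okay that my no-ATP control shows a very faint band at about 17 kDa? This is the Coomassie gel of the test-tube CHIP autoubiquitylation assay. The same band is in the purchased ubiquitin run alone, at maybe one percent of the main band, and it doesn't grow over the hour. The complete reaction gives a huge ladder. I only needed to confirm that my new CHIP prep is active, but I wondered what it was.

Yes, that's fine. The band is almost certainly a trace of ubiquitin dimer, which is common in purchased ubiquitin and fits the size of two 8.6 kDa molecules. It is present in the ubiquitin alone and doesn't grow during the incubation, so it came with the reagent.

The large ATP-dependent ladder shows that your CHIP prep is active, so go ahead and use it.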